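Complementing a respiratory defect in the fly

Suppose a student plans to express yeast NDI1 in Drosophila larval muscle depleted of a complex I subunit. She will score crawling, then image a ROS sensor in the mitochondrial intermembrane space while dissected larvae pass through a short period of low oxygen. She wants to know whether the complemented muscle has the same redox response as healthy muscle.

Neither crawling nor an intermembrane trace tells her what the matrix does. Mouse glomus cells show why this matters. There, NDI1 repairs oxygen sensing and the intermembrane response after complex I loss, yet matrix ROS climb during acute hypoxia when they would ordinarily drop. The enzyme has this effect even alongside intact complex I. If the climb comes from reduced ubiquinone accumulating and stalling or reversing NDI1, fly muscle might do something similar, but its direction has to be measured.

She can do so with roGFP directed to the matrix, in stocks free of other GFP markers. She needs depleted muscle with and without NDI1, and wild-type muscle lacking the transgene as the reference. For each, she divides fluorescence excited at 400 nm by that excited at 484 nm throughout baseline, hypoxia and recovery. Oxidation increases this ratio, as a final application of 0.1 mM hydrogen peroxide should confirm.

With a responsive probe and a wild-type pattern, she keeps her original readout for this protocol. With a mismatch, she records both compartments and describes any recovered crawling as functional rescue with altered matrix redox signaling.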